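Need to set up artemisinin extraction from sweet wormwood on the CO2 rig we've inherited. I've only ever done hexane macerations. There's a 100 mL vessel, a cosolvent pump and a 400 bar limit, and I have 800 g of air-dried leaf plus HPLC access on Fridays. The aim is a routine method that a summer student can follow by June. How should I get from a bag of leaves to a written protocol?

I'd start with neat CO2 at 200 bar and 40 °C and optimise against a solvent reference. Artemisinin dissolves adequately there, and mild conditions limit degradation and pigment carryover. First have someone experienced check the rig's seals, relief devices and ventilation, and take you through a blank run. Fit a room CO2 alarm.

In week one, remove stems, mix the whole lot and store it airtight and dark. Measure moisture, and grind portions to about 0.5 mm as needed. Extract three 1 g samples exhaustively with your familiar solvent method to establish the content, commonly 0.1 to 1.5%. For HPLC, start with C18, 60:40 acetonitrile and water, and 210 nm. Artemisinin absorbs weakly, so check separation from neighbouring peaks carefully.

In week two, pack 20 g of leaf between glass wool plugs, filling spare space with glass beads. Hold for 15 minutes, then flow about 10 g/min for two hours, collecting every 20 minutes. Warm the outlet valve against plugging and rinse the collection line with ethanol, since wax deposits hold product. Set a provisional run time where the artemisinin curve flattens.

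Spend the next two weeks comparing 150, 200 and 300 bar at 40 and 50 °C, refrigerating extracts for Fridays. Judge by artemisinin recovered and purity, because crude weight includes wax. If much remains in the spent leaf, add 3 to 5% ethanol, accepting a greener extract. If purity matters more, favour lower pressure. Chilling and filtering the ethanol solutions removes wax and protects the column.

Before fixing the time, collect fractions from your best two conditions for twice the provisional duration and plot cumulative artemisinin per gram of leaf. A weaker solvent can level off at a lower yield or nearly catch up with time. This varies with the plant and settings, so check each curve, choose one that ends high and stop where it flattens.

Repeat the best conditions on three separate days, aiming for about 90% of the reference with under 10% relative standard deviation. Twenty runs use only half your leaf, leaving plenty for training. Write up the settings, valve sequence with photographs, slow depressurisation, blockage response, cleaning and acceptable results. Then watch a colleague follow it, and rewrite wherever they hesitate.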